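CD5 stays bright on T cells even when their receptor fades. That makes it useful when counting mouse innate lymphoid cells with a Rorc reporter: T cells carry the reporter too, and without CD5 the receptor-poor ones can outnumber the intended cells in the count.

Dendritic cell sorting has a similar weakness. In mouse marrow grown with FLT3L, precursors wear the accepted dendritic markers and take up far more antigen, exaggerating uptake by the sorted population. Two further markers, CD115 and CX3CR1, reveal them.

In both, a selection rule covers more cell types than its name implies.

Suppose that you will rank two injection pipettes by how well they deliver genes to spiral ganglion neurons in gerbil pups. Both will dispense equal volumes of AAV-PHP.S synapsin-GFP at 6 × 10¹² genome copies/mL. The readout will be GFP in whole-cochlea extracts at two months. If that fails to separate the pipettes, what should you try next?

Start by asking whose signal is being added up.

| Selection rule | Intended cells | Also included | Overstated quantity |
|---|---|---|---|
| Rorc reporter | Innate lymphoid cells | T cells | Cell number |
| Surface panel | Dendritic cells | Precursors | Antigen uptake |
| Synapsin-GFP | Ganglion neurons | Inner hair cells | Neuronal delivery |

More extracts would repeat the mixing, and a pipette favouring hair cells could tie with one favouring neurons. An extract cannot be gated, so the remedy needs intact tissue.

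The fact to learn is that the synapsin promoter does not restrict this vector to neurons: most inner hair cells can be labelled after neonatal injection. Next, cut 220 µm sections perpendicular to the modiolus, retaining each turn's hair cell row and neurons. Stain for GFP, with calretinin for hair cells and parvalbumin for neurons. Count hair cells per 100 µm of row and neurons per ganglion volume. Rank pipettes by positive neuron density divided by neuron density in untreated animals, and report hair cell labelling separately.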